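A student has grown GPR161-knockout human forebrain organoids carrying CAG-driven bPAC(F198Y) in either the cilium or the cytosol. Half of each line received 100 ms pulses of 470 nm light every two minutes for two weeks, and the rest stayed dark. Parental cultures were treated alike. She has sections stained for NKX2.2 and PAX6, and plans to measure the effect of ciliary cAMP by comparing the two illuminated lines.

A hasty analysis could find the illuminated lines alike and conclude that cAMP did nothing, when both had been dorsalised.

Write each line's ventral fraction as V(dark) = P − L and V(light) = P − L − D. Here P is the parental fraction, L reflects dark activity and clonal differences, and D is the effect of illumination. Comparing the lit lines recovers the ciliary D only if their baselines match and the cytosolic D is zero. With strong expression and weeks of light, expect the cytosolic D to be substantial, because prolonged cAMP elevation suppresses this ventralisation from either compartment, as forskolin does.

Therefore calculate D = V(dark) − V(light) for each line, using NKX2.2 fractions per organoid and scoring PAX6 separately. Check that light alone leaves the parent unchanged. Then estimate D(ciliary) − D(cytosolic) as a construct-by-light interaction with a confidence interval.

Two positive D values show that either source suffices, but a nonsignificant interaction does not establish equal potency. Evidence comparing compartments is limited. To seek specificity, reduce light or expression and measure cAMP in both places.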